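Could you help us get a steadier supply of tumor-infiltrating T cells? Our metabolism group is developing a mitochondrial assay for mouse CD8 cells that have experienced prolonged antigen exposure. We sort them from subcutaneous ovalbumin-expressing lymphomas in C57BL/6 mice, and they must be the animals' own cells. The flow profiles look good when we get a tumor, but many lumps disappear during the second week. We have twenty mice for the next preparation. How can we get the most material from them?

Most people would raise the inoculum, but the early CD8 response to ovalbumin can eliminate a larger graft too. I would briefly remove CD8 cells, even though they are what you want to collect. This can give you a tumor in each mouse. By around three weeks, expect a rich CD8 infiltrate bearing exhaustion markers, probably because the tumor is still supplying antigen as the antibody fades.

1. Begin with a small pilot against an isotype control, comparing take, growth and infiltration. Support for this approach comes from a single tumor model, and your lymphoma may behave differently. Check that the line itself lacks CD8.
2. Obtain a validated depleting antibody, such as clone 2.43. Your twenty mice will require 4 mg plus some spare.
3. Implant 2.5–5 million cells subcutaneously and inject 200 µg of antibody intraperitoneally that same day. Give no further doses, because your harvest depends on recovery.
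4. Verify depletion in blood after a few days, then follow recovery weekly with a staining antibody that the depleting clone does not block.
5. Collect tumors near day 21. If CD8 cells are still scarce, wait only as long as humane endpoints permit.
6. Stain an aliquot for CD8, PD-1, CD39, LAG-3, TIGIT, CD44, CD62L, Ki67 and ovalbumin multimer binding, adding CD4 and Foxp3 for regulatory cells. Most CD8 cells should be CD44-positive and CD62L-negative.
7. Record the proportion of mice with tumors, CD8 yield per gram and interferon gamma after peptide stimulation. Markers alone cannot establish dysfunction.

The recovered cells may differ from undisturbed ones in repertoire or residency. If you later test immunotherapies, treat undepleted mice alongside and compare CD103 on tumor-specific CD8 cells. A brief block at implantation can abolish cures from radiation plus anti-CTLA4, though whether this applies three weeks after anti-CD8 is unknown.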